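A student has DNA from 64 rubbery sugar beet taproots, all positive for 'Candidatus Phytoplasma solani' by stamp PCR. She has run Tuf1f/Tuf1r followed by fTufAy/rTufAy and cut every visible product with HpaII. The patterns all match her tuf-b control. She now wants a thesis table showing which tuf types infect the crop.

**1. What would a quick entry of "all tuf-b" get wrong?**

It would ignore roots without bands, and these primers can miss nearly half of infected beets. It could also mislabel tuf-d, which resembles tuf-b after HpaII digestion.

**2. What should she do with blank or faint samples?**

Before repeating or re-extracting anything, she should amplify the original DNA with fusAF1/tufBR1, then run a semi-nested round with fusAF2/tufBR1. This can recover most failures. Evidence is limited, so she should record how many roots each system types. Roots that fail both stay in the table as partial genotypes, since their stamp sequences may be distinctive.

**3. How should she assign the types?**

She should digest each product in two separate tubes, using HpaII at 37°C to distinguish tuf-a and TaiI at 65°C to distinguish tuf-d. The fragments go on 8% polyacrylamide beside tuf-a, tuf-b and tuf-d references made with matching primers, because the two systems give different product lengths. Sequencing representatives confirms the calls.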